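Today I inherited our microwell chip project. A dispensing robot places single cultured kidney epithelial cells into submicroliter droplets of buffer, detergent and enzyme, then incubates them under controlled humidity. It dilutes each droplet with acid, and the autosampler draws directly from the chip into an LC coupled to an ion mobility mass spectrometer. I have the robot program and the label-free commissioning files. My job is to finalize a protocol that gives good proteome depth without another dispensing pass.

The chip changes the volume, but the chemistry is still a one-pot digest without clean-up. Nothing in these droplets opens disulfides or keeps thiols reduced, so copying the program unchanged would probably forfeit most cysteine peptides.

I can fix that in the reagent reservoir by including fresh DTT at 1 mM. I do not need an alkylation pass, provided the existing acid addition promptly reaches about pH 2 and the droplets stay cold and acidic until injection. That should hold off reoxidation. I must also clear fixed carbamidomethylation from the search, since these cysteines will carry no cap.

While making up the reservoir, I will pair trypsin with Lys-C to improve cleavage and begin with just 0.01% DDM.

I cannot promise a gain, given the uneven experience of other labs. One chip will carry size-matched cells at 0, 0.5, 1 and 2 mM DTT, run randomly and searched without match-between-runs or multi-cell references. I will keep the lowest level that saturates cysteine identifications without costing overall depth or digestion quality, and watch late injections for losses.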